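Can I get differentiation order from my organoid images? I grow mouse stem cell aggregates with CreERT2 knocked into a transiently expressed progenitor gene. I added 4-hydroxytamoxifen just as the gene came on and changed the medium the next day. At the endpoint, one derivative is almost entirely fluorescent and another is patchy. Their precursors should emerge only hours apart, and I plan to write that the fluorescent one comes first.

You could have the order backwards. Both precursor groups probably met the drug, and if your gene strengthens over time, the later group may recombine more completely. For T in embryos, that advantage is around threefold. The explanation is correlative, so check nuclear CreERT2 intensity across your own stages. Add drug later in successive wells, harvest together, and measure each derivative's fluorescent fraction. The first to lose fluorescence came first. Pretreating before gene onset may merely give scattered label. To tag early cells specifically, choose a gene the late cells never use.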